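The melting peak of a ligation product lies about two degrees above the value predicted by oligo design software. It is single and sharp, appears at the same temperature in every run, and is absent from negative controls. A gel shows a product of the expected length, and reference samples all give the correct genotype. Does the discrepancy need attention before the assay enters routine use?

No, the assay can go into routine use as it is. A two-degree difference from prediction is ordinary, and a reproducible single peak, clean negatives, the right product length and correct reference genotypes are much stronger evidence than a calculated melting temperature.

Design software estimates that value using assumed salt and strand concentrations, which rarely match a ligation reaction. Magnesium in the buffer stabilises the duplex, as does an intercalating dye, and default settings often leave out both. Ramp rate and instrument calibration can add a small, consistent offset too. Entering your actual conditions may narrow the gap, but nothing depends on making the numbers agree.

Write the observed melting temperature into your procedure as the expected value, with an acceptance window based on your validation runs. About 0.5 to 1°C either side is a reasonable starting point. Include a known positive and a negative control on each plate, and keep the dye concentration, buffer and melt ramp fixed.

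When you change instrument or reagent lot, rerun the reference samples, since the peak may move slightly. A shift shared by samples and the positive control usually reflects reaction conditions, whereas a sample that departs from the control on the same plate is worth repeating.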